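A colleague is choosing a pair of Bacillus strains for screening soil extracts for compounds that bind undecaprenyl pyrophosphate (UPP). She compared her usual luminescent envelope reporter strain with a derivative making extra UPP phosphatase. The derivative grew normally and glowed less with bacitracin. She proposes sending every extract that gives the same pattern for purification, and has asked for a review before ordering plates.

That hit list could be full of compounds that never touch UPP. Extra phosphatase can cut output by about half even for drugs with other targets, while growth stays normal.

Validate the strain pair first. Add a mutant lacking the main UPP phosphatase, since accumulation may discriminate better. Run subinhibitory bacitracin curves from zero to the plateau, reading light per OD at an early steady state. Inspect raw plateaus, rescale each strain to 0–100, and fit y = 100/(1 + (EC50/dose)^h), with h as the slope. Compare shared and separate half-maximal doses (EC50) by an extra sum-of-squares F test.

Above all, repeat this with an inducer that binds lipid II, and with a related sensor. More UPP should lower only the bacitracin EC50, leaving curve shape intact. Complement the mutant, and use an independent promoter if the sensor regulates itself. Then select extracts by EC50 shift.

Success has varied between laboratories, so try known compounds blind before screening. Hits will still need a binding assay.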